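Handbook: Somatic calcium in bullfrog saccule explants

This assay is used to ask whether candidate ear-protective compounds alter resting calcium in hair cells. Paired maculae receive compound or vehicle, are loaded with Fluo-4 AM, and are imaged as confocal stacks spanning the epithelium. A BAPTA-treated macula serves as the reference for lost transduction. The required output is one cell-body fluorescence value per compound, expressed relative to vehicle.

1. Set exposure using the somata, because bundle settings may saturate them. Reslice lengthwise so that apex and base can be distinguished.
2. Profile several vehicle and BAPTA cells from top to bottom. In chick, the upper soma contains puncta that stay bright without transduction, apparently from dye held in organelles. Their extent in frog must be established locally.
3. Measure only the basal half, stopping just inside the basal pole. Whole-cell or apical regions add unresponsive fluorescence and can make an active compound look inert. Loading for 15 minutes at room temperature is insufficient protection.
4. Lower the upper boundary if it admits puncta. Use one rule throughout so that placement cannot create group differences.
5. Exclude brilliant, extruding cells and splayed bundles. Use shape to judge injury, since treatment also causes dimming.
6. Divide mean intensity by the paired vehicle mean to allow for preparation differences.
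7. Inspect the BAPTA reference before interpreting compounds. Chick basal fluorescence roughly halves when tip links break, but the frog response may differ.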